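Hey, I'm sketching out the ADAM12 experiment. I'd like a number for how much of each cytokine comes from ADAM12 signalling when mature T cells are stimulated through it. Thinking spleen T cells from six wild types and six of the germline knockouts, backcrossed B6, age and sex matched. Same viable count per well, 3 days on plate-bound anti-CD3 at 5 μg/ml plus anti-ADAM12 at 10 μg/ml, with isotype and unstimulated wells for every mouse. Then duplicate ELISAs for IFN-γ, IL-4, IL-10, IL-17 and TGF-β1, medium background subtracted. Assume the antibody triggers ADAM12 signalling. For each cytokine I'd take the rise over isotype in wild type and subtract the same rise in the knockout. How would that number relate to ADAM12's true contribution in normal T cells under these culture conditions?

I'll start with what each subtraction removes. The wild-type rise contains ADAM12 signalling plus anything else the antibody does, while the knockout rise contains only those other effects. Lifelong ADAM12 loss could alter T-cell subsets or responsiveness, but each mouse has its own isotype baseline. Compensation would distort my answer only by changing a sizeable off-target response, and I expect that response to be small.

Next I'll consider the materials. The second antibody competes with anti-CD3 for plastic, but so does the isotype at equal concentration. Fc binding to residual accessory cells is similarly matched. Endotoxin or preservative peculiar to the anti-ADAM12 stock would affect both genotypes and largely cancel, as would stress from cell isolation.

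Then there is the medium. Serum supplies latent TGF-β1, which acid activation exposes to the ELISA. That background cancels when processed identically, though it could make a small rise hard to resolve. Cells also consume cytokines, particularly IL-4, and divide over three days, so I'm measuring net accumulation, including any effect of extra cells. That is a fair part of the contribution under these conditions.

I'd expect the number to approximate the true contribution of antibody-triggered ADAM12 signalling in normal T cells, with no major systematic bias. The knockout rise should be near zero, leaving a result close to the wild-type rise over isotype. I'd report it as the net change in day-three concentration for each cytokine, expecting TGF-β1 to be the least precise.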